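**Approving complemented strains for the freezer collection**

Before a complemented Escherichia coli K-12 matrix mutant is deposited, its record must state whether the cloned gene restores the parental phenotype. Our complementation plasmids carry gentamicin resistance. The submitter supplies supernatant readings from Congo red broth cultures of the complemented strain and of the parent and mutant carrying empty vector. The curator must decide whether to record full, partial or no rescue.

1. Request a repeat if the dye broth contained gentamicin. It can precipitate Congo red, making a nonproducer appear to bind dye, and blanks cannot reliably correct this.
2. Keep gentamicin in the overnights, so that cells start with their plasmids.
3. Pellet and resuspend in drug-free LB to reduce carryover.
4. Judge rescue only from dye cultures and controls prepared without gentamicin, because precipitated and bound dye are indistinguishable in the reading.
5. Separately incubate and spin sterile dye broth with and without gentamicin, then compare absorbances, because the interference has not been quantified.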